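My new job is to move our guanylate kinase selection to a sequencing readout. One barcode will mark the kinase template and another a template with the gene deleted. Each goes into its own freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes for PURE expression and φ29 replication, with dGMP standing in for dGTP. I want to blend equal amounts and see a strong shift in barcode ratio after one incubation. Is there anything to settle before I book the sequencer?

I need to settle the lipids. It feels safe to assume that charged nucleotides stay put, but in these liposomes the deletion template gets copied substantially once producers are nearby. That shrinks my barcode shift, and deeper sequencing won't restore it. With 30 mol% cholesterol, the producers' amplification advantage in an equal blend is about twice as large. The deletion will still replicate somewhat, even while its share of reads falls. I'll coat beads on the day with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol% and form both populations from those.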